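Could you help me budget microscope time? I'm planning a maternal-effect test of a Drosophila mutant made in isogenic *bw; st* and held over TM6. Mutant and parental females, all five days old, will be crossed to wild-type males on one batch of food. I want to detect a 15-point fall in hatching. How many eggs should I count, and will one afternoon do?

Maternal age often confounds these counts, but yours is matched.

Before calculating numbers, I'd question the baseline, since you are taking a long-kept stock's performance on trust. Whatever such a stock does unaided gets mixed into the measurement, and replication cannot remove it. Proteins purified from bacteria can arrive already phosphorylated, probably by their host, which blunts comparisons between enzymes meant to add that phosphate. In your case, parental egg deaths could narrow the gap, giving you a precise but misleading negative.

Allow for the *bw; st* parent hatching only about half its eggs, apparently through arrest within the first mitotic cycle. Count 300 to 400 eggs each from mutants, parents and mutant/TM6 sisters, your healthy reference. Then book additional fluorescence sessions for at least 150 DAPI-stained eggs per cross, fixed around 50 and 90 minutes after laying. Don't subtract a fixed parental loss. Model cycle number by ordinal regression, allowing for collection time, and report all three pairwise comparisons both with and without the cycle 1 arrests.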